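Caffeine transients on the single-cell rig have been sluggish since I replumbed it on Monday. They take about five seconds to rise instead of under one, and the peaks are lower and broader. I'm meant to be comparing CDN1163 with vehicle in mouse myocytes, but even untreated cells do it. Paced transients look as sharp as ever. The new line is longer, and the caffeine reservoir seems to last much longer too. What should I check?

Check the flow through the caffeine line first. A reservoir that lasts longer means less is being delivered, and the sharp paced transients suggest the cells and detection are fine. When caffeine arrives slowly, calcium is extruded while it is still being released, giving a low, broad peak.

Collect the outflow for a minute and compare it with your old rate or an untouched line. Longer tubing adds resistance, and a slightly narrower bore adds much more, so restore the original length and internal diameter if you can. Otherwise, raise the reservoir or increase the driving pressure. Also look for bubbles, kinks, a partly opening valve or a blocked reservoir vent.

If flow recovers but the rise stays slow, check the outlet position and dead volume. Aim the tip at the cell from a few hundred micrometers away, keep the shared tubing after the manifold short, and prime caffeine right up to the junction.

You can test this without cells by running dilute fluorescein through the line and recording at the usual cell position. Aim for exchange within a few hundred milliseconds. If you can't get there, use a nearby puffer pipette with 10 mM caffeine.

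Resume the CDN1163 comparison once untreated cells rise in under a second again, and repeat the caffeine measurements made since Monday, because those peaks will underestimate SR content.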